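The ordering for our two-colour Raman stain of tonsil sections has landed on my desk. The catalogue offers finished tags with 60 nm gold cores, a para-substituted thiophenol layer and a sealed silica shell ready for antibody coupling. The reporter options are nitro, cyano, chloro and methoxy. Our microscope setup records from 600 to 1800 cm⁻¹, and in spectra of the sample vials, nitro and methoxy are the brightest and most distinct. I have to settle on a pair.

Rejecting methoxy on reflex would cost me a good channel for no benefit. I would avoid it if I were coating bare citrate gold, where thiols strip away stabilizing charge and electron donors let the particles clump before antibody arrives. In that job I would shortlist by positive Hammett σp before looking at spectra.

These tags, however, come already sealed in silica. The buffer meets the shell, and the reporter is buried beneath it, so I have no citrate displacement step to get through. Brightness and band separation can decide the matter in the ordinary way.

I will order nitro and methoxy. Cyano's most distinctive band, near 2225 cm⁻¹, falls outside our recording window, and chloro offers no advantage in the sample spectra.

When the vials arrive, I will couple the antibodies according to the supplier's instructions and collect a reference spectrum of each conjugate at our imaging settings. Singly stained sections will show whether either channel bleeds into the other, and an isotype control will show nonspecific binding. After that I can run the double stain.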